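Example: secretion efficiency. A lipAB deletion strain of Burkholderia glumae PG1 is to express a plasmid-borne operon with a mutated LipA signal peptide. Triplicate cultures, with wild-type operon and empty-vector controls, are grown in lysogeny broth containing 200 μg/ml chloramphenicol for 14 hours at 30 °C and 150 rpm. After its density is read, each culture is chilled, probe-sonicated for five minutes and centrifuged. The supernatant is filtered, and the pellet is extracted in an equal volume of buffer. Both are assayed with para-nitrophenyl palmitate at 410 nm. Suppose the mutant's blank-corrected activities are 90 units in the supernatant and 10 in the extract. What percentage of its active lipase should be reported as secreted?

The arithmetic gives 90/(90 + 10), but consider how that number could arise if the mutant secreted almost nothing. LipA crosses the inner membrane, folds in the periplasm with the help of LipB, and is then exported by the type II system. Active enzyme can therefore be present inside cells. Your protocol sonicates the whole culture before separating cells from medium, releasing that enzyme into the very liquid you count as secreted. Filtration will not remove it.

This is likely to be a large effect, because five minutes of probe sonication is an ordinary lysis treatment for Gram-negative bacteria. If it released 90% of the cell-associated activity, a strain secreting nothing would give exactly your result. The controls would still look fine: the empty vector would be blank, the wild type would show mostly supernatant activity, and the density was read before lysis.

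No secretion percentage can be reported from these data. The 90% is only the share of recovered activity that is soluble after sonication. Repeat the experiment by centrifuging intact cultures first, filtering the supernatant, and sonicating only the washed, resuspended pellet. Compare volume-corrected activities, and assay a cytoplasmic and a periplasmic marker in the supernatant to check for leakage.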